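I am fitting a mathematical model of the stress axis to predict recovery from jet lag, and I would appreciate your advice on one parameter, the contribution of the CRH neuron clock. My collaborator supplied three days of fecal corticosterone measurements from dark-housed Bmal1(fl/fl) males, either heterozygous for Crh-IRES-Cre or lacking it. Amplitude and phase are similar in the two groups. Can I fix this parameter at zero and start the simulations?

A zero would build a likely false negative into every jet lag prediction. Your model assumes that the Cre-positive mice lack this clock, yet heterozygotes for this driver generally keep BMAL1 in their paraventricular CRH neurons. You may be comparing two control groups.

Leave the parameter open and ask your collaborator for the following work.

First, intercross the heterozygous floxed mice, typing for both Crh alleles to find the Crh(Cre/Cre) quarter.

Second, establish which Cre dose actually removes BMAL1 by co-staining it with CRH. This check matters because the dosage evidence is narrow and findings elsewhere are mixed.

Third, measure Crh(Cre/Cre); Bmal1(+/+) animals alongside the knockouts. They must be normal before you attribute a difference to the clock instead of the insertion.

Finally, repeat the dark collection. Fit each mouse's daily amplitude, defined as mean corticosterone at circadian times 10–18 over that at 22–6, along with the spread of peak times. Interpret the resulting parameter as covering CRH cells generally, since this cross is not confined to one nucleus.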